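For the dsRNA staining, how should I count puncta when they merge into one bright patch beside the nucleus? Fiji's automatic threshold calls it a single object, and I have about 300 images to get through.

I wouldn't try to count inside the patch, because once puncta overlap below your optical resolution, any split is arbitrary. Use background-subtracted integrated dsRNA intensity per cell as the main readout, with dsRNA-positive area and, if useful, the number of separate puncta outside the patch.

First check the raw pixel values. If the patch is saturated, intensity will be underestimated, so reimage at lower exposure or rely on area. If it is unsaturated and shows distinct peaks, apply a Gaussian blur of about one pixel and use Process > Find Maxima, setting the prominence so that mock-infected cells give almost no points. That separates touching spots better than thresholding, though crowded counts remain a minimum.

For the batch, segment nuclei from DAPI and outline cells using a cell stain, or expand each nucleus by a fixed distance. Replace the automatic threshold with one fixed value based on your mock controls, since an automatic one shifts with each bright patch. This assumes identical acquisition settings. Measure intensity on unblurred images, using sum projections if you have stacks.

Tune the settings on about ten images spanning your conditions, capture the steps with the macro recorder, and run all 300 through Process > Batch > Macro, saving overlays to spot-check. CellProfiler is easier if you have many touching cells. Summarise by independent experiment for your statistics.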